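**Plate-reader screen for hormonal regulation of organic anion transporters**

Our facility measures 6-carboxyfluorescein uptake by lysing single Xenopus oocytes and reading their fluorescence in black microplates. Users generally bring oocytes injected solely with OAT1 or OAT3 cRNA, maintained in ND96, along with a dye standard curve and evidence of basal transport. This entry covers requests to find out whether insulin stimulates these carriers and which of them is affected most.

1. **Prepare potassium-free assay solution.** Use 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. This step matters most. Insulin must work through the oocyte's resident receptor, and ordinary ND96, with 2 mM K⁺, can make a severalfold responder look inert or put two carriers in the opposite order. The extra NaCl preserves tonicity. Do not use this solution for carriers that need external K⁺.

2. **Switch solutions on the assay day.** Allow expression in ND96, then rinse well to limit carryover. Omit K⁺ during both hormone exposure and dye uptake.

3. **Establish dose and timing.** Try 50 nM to 1 μM insulin for 30 minutes, followed by 60 minutes with dye at 25°C. Verify linear uptake in stimulated cells, since saturation understates the effect.

4. **Duplicate the layout in ND96.** Each solution needs its own untreated and water-injected oocytes, because background and resting transport may differ.

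5. **Calculate two outcomes.** Subtract water-injected fluorescence to obtain basal B and stimulated S, then give S/B and S − B, labeled by solution. Potassium withdrawal may lift one carrier's baseline more, shrinking its ratio despite an equal gain.

6. **Verify the pathway.** Look for increased phospho-Akt and phospho-ERK before recording a negative. Expect 50 μM LY294002 to eliminate most stimulation, and run it alone too, because it reduces resting uptake. Avoid substituting genistein, which may block poorly.

7. **Run reference carriers with urate.** Preload OAT10 and OAT4 with their counter-anions. The first should respond and the second should not. Responses can depend on substrate, and evidence for dyes is thin, so recheck any fluorescence negative with urate.

8. **Qualify the report.** This artificial solution shows what a carrier can do, without fixing magnitudes or rankings in the kidney. Voltage or direct K⁺ effects may contribute alongside stronger signaling. If the mechanism matters, measure membrane potential and phospho-Akt in both solutions.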